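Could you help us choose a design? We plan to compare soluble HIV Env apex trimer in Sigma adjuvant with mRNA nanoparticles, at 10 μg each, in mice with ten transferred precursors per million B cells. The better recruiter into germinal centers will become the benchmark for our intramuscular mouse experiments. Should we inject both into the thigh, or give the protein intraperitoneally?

Unlike formats on a common route always make me pause, because a shared condition underrates the candidate that works best elsewhere. That may well happen here. This protein formulation barely primes rare precursors from muscle, although the same dose works intraperitoneally.

But that misleads you only if you conclude that the protein cannot prime at all. You are choosing a benchmark for intramuscular experiments, so failure in muscle is a proper reason to reject it, and success in the abdomen couldn't change your choice.

Inject both into the thigh, collect inguinal nodes on day 13, and take the one that gives the larger share of antigen-specific donor cells among germinal center B cells.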